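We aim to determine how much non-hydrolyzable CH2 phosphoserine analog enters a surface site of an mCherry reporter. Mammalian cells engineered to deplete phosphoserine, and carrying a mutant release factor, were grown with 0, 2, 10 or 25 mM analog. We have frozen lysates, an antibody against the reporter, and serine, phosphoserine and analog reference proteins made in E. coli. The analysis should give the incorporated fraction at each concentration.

We will use deliberately short Phos-tag runs. The analog form can run well above both other forms, even though its pKa suggests weaker binding. Continuing until phosphoserine separates from serine can diffuse the analog band and bias the estimate downward.

Lysates and references will first run on an 8% gel at 25 mA for about 100–120 minutes. We will adopt the minimum time that yields a compact, isolated analog band, and reduce it if smearing appears. Co-migration of serine and phosphoserine is acceptable. Support for this pattern is limited, so the references will establish it for mCherry.

The resolving gel will be blotted uncut. The upper band must match the analog reference and be absent at 0 mM. Incorporation will be calculated from intensities as upper / (upper + lower), and may reach only about half at the top dose.

Full-length yield will not count as evidence, because readthrough can occur without analog. Ordinary SDS-PAGE should merge the bands, and tandem mass spectrometry will test for analog, phosphoserine, serine and glutamine.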